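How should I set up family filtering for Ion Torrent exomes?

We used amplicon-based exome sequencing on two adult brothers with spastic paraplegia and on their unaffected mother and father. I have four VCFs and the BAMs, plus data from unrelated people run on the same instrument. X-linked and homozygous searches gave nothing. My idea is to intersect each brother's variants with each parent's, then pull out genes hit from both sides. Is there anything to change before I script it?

Best answer: Intersect the brothers with each other first. Ion Torrent has trouble measuring homopolymer length, so a real allele near a run can be called in the sons yet missed in the parent who passed it on. Your script would throw that gene away.

Have it output every gene, without a disease-gene restriction, containing at least two rare heterozygous coding or splice-region variants common to both men. Add parental calls as columns for phasing and sorting. Genes hit from both sides go first, but rows with no parental call must remain.

Load those positions from all four BAMs into a viewer, even where a parent is confidently 0/0. Look at alternate counts, depth, strands and adjacent indels. A parental pileup resembling the sons' points to transmission, and a weak amplicon tells you little. Load your unrelated samples as well, since platform artifacts will also be shared by brothers. Rule out a pair on inheritance only if the reads contradict it, and Sanger sequence what remains in the family.

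How often genes are lost this way is not established. Counting good shared calls absent from both parents, in repeats and elsewhere, will indicate your own risk.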